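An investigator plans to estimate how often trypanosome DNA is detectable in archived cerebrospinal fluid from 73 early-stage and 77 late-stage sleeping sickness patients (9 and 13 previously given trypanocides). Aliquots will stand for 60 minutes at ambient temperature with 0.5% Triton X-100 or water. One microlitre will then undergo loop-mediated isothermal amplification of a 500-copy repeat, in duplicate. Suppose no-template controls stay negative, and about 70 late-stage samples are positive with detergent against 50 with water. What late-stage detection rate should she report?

The obvious figure is 70 of 77, or 91%, with detergent. A gain makes sense, because one microlitre may contain no intact parasite, whereas lysis disperses the repeat copies through the aliquot. Contamination could inflate the rate, but clean no-template controls argue against it. Earlier trypanocides could have cleared DNA from some patients, but both aliquots share that history, so it cannot explain the gain. Even if all 13 treated patients were positive, excluding them would leave 57 of 64, or 89%. The straightforward reading holds, and she should report about 91% with detergent (95% confidence interval roughly 82–96%), against 65% without.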